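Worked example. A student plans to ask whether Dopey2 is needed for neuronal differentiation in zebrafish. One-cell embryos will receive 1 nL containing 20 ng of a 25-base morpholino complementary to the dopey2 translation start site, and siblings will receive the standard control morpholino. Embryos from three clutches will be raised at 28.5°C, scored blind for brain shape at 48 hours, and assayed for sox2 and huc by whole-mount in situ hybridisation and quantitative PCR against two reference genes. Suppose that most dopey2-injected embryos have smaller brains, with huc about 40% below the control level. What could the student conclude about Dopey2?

The interpretation depends on whether anything besides loss of Dopey2 could produce a small brain with less huc. The dose matters here. Morpholinos are usually used at a few nanograms per embryo, and unintended effects become increasingly common above roughly 5 ng. At 20 ng, binding to partly complementary RNAs and activation of p53 are both serious possibilities. The characteristic result of this toxicity is apoptosis in the developing nervous system, with a small head and often developmental delay.

That effect could readily account for the whole observation. Newly formed neurons express huc, so killing them or their progenitors, or delaying their appearance, could lower it by 40% without any specific block to differentiation. Reference genes correct for RNA input, but not for neural tissue making up less of the embryo. Even preserved sox2 would not settle the matter, since cell death and delay need not affect progenitors and neurons equally.

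The standard control morpholino offers little protection. It accounts for injection and the general chemistry, but much morpholino toxicity depends on sequence, and the control sequence is a particularly well tolerated one. An off-target effect would also recur in all three clutches and be scored just as clearly by a blinded observer.

The student could therefore conclude only that 20 ng of this morpholino reduces brain size and huc expression. A requirement for Dopey2 is not established, and toxicity is likely to contribute. The next steps are to titrate down to about 1 to 4 ng, confirm protein knockdown, stain for apoptosis at about 24 hours, and test whether the defect persists without p53 and is rescued by morpholino-resistant dopey2 mRNA. The strongest evidence would be the same defect in a dopey2 null mutant. If the mutant looks normal, injecting it would distinguish compensation from toxicity, because defects induced in an embryo lacking the target must be off-target.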